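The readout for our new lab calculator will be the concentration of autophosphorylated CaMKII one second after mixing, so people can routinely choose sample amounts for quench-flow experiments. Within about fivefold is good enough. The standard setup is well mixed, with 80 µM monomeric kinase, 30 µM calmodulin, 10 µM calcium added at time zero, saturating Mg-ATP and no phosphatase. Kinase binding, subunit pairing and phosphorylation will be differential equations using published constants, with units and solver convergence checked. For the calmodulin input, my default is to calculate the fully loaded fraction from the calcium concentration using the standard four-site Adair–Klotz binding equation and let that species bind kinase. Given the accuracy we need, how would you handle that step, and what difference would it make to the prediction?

The predicted signal counts subunits phosphorylated within one second, which for monomeric kinase requires two calmodulin-bearing subunits to meet. At low activation the rate scales roughly with the square of their concentration, so input errors are amplified.

The Adair–Klotz equation takes free calcium, whereas the stated 10 µM is the total added to 120 µM of binding sites. Treating it as free would, with typical affinities, predict on the order of 10 µM fully loaded calmodulin. There is only enough calcium for 2.5 µM, even with perfect packing.

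Solving for free calcium looks like an easy repair. It would fall to roughly 1 µM, leaving perhaps tens of nanomolar fully loaded calmodulin before kinase binding. However, most bound calcium would then sit on several micromolar of partly loaded calmodulin, particularly molecules with one filled lobe. These can bind kinase and support phosphorylation at reduced rates, and 80 µM kinase offsets their weaker affinity. Kinase binding also tightens calcium binding, allowing them to finish loading on the enzyme. Counting only calmodulin that fills beforehand omits both routes, which could carry most of the reaction.

Nor is equilibration assured. The fast N-terminal lobe captures calcium first, the C-terminal lobe takes it up later, and release from kinase-bound complexes can occupy much of the second. Checking units and convergence cannot reveal these missing pathways.

I would expect the default to overpredict if given total calcium and to underpredict if given depleted free calcium, potentially by more than tenfold. The exact factors require simulation, but neither version can be trusted within fivefold.

I recommend replacing that step with kinetic equations for calcium binding to each lobe, on both free and kinase-bound calmodulin, conserving total calcium and giving partly loaded species their own binding and phosphorylation rates.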